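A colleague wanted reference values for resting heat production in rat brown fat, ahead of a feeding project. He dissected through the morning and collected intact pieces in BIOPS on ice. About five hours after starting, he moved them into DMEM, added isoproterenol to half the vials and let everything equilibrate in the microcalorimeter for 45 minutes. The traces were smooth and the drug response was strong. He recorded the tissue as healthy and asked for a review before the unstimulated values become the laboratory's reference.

These values should not become the reference yet, because the tissue waited on ice. Mouse brown fat stored that way can lose about half its basal heat, even with BIOPS and subsequent rewarming. Its stimulated output is spared, so a twofold response can look threefold. His strong drug response therefore cannot vouch for the baseline.

Cooling is unnecessary for mouse explants, which keep approximately their fresh output for six hours in warm nutrient medium. That rests on limited evidence and has not been established for rats, so the repeat should include its own check.

1. Bring high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C before dissecting.
2. Cut pieces of about 4–22 mg, borrowing the mouse range as a starting point. Submerge them at once and keep them at 37 °C for six hours at most. Room temperature is an untested substitute.
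3. Harvest comparable tissue immediately before loading to serve as the fresh control. Balance age and sex between early and late harvests.
4. Weigh every piece and load it into assay DMEM at a constant total volume. For 200 µL, add 200 minus the mass in milligrams, so a 16 mg piece receives 184 µL.
5. Add isoproterenol to any stimulated vials just before sealing, then allow about 45 minutes for equilibration.
6. Subtract medium-only blanks and calculate heat per gram over a shared window that ends before the cumulative curves level off.
7. Divide held basal heat by fresh basal heat and calculate a confidence interval, using animals as replicates.

The last step decides the matter. A ratio near one, with an interval that excludes any loss large enough to affect the feeding project, supports warm holding in rats. A wide interval calls for more animals, while a clearly low ratio calls for shorter waits or fresh loading.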